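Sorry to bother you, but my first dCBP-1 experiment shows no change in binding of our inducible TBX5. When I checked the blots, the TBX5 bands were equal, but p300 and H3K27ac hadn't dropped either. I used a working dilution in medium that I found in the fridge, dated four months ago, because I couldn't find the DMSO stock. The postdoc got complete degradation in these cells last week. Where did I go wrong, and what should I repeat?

The old working dilution is almost certainly the problem. A degrader kept in medium for four months can hydrolyse, precipitate or stick to the plastic. Since p300 and H3K27ac didn't drop, the treatment didn't work, so this experiment says nothing yet about whether TBX5 binding depends on p300/CBP. Checking the blots was the right call, and the equal TBX5 bands suggest your induction is consistent.

Ask the postdoc for the DMSO stock they used last week, along with their exact dose, timing and cell density. Dilute it into warm medium just before use and keep DMSO matched across wells, at 0.1% or less. If you can't get their conditions, 250 nM for six hours is a reasonable start.

Before repeating the binding experiment, run a small test with DMSO and fresh dCBP-1, with TBX5 induced as usual. Blot for p300, CBP if you can, H3K27ac and nuclear TBX5, with total H3 and a large loading control such as vinculin. You should see p300 largely gone and H3K27ac clearly reduced. Leftover lysate from the postdoc's experiment would make an ideal positive control.

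If the fresh compound fails too, recheck your dilution arithmetic, then treat cells side by side with the postdoc, using both your culture and theirs to separate handling from a difference in the cells. Don't just raise the dose, because degraders can work less well at high concentrations.

Once degradation is confirmed, repeat the full experiment, including new DMSO controls, and aim for three independent replicates. Set aside some cells from each for a blot before fixing, and only process the binding samples once it shows p300 loss with TBX5 still equal. Losing p300/CBP can reduce expression from an inducible promoter, but in some cells even a few hours can raise it, and extra TBX5 could hide weaker binding. If TBX5 does fall, induce first and shorten the treatment. If it rises or stays low, titrate the inducer in the dCBP-1 arm until the protein matches DMSO, since spike-in normalisation won't correct for abundance. Keep your own single-use DMSO aliquots at −80 °C so you always know what you're adding.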